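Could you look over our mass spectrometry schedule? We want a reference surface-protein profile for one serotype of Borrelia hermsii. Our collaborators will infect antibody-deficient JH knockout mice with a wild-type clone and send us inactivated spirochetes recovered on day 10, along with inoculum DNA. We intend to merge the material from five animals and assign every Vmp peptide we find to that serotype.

B. hermsii switches its Vmp spontaneously, so a clone becomes a mixture even in hosts lacking antibodies. By day 10, expect most preparations to contain variants whose peptides you would misassign.

Request the earliest harvest that supplies enough protein. Pilot day 3 and subsequent days, because the sparse evidence covers immunocompetent mice at day 3 and SCID mice at day 10, and your line may differ. For each animal, compare expression-locus digests and sequencing traces with the inoculum. Merge only preparations free of additional bands and superimposed peaks.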